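Whole-mount hybridization is meant to show where a gene is active. In tadpole tails, its reagents readily enter the notochord, a dense supporting rod, just after amputation, but enter poorly once the wound seals. A gene can therefore seem to switch off while its RNA is still present.

Staining a flattened fish retina is meant to reveal nerve cells for counting. Where the eye's jelly still clings, cells stain faintly and are missed, probably making a continuous dense band look patchy. In both methods, poor delivery passes for a biological finding.

Consider a worked case.

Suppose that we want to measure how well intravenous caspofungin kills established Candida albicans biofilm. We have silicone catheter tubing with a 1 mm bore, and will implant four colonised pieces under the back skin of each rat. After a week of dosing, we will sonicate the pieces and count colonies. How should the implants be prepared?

This agent also has to travel to a target that can become covered. Nothing flows through tubing under the skin, and host tissue and immune cells block it. The antifungal corresponds to the stain, and the plug to the wound covering or jelly. Sonication would recover any sheltered yeast, making the drug look too weak.

Such shielding probably explains why vancomycin can fail against staphylococci in intact pieces. For caspofungin it is a suspicion, so pilot intact and opened pieces, each with vehicle controls. A larger reduction on opened pieces would support it.

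Unlike retinal jelly, this obstruction forms inside the animal and cannot be cleaned off beforehand. Cut the tubing into 0.5 to 1 cm lengths and split each lengthwise before inoculation. Implant treated and control pieces with the opened lumen facing down against the underlying tissue, and check that none has flipped before closing.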